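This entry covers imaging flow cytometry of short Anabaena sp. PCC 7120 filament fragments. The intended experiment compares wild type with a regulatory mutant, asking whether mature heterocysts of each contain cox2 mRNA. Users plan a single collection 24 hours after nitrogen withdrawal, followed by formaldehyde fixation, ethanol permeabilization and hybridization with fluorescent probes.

1. Collect at about 16, 24 and 48 hours. Wild-type heterocysts label until around 20 hours, are blank at 24 and label once more at 48, so the single collection would leave you without a positive reference.

2. Pilot the mutant with extra intermediate collections. Its timing need not match the parent's.

3. Give every fixed sample the same 70% ethanol treatment: one hour at room temperature, 3–5 hours at 4°C, then one hour at room temperature. This supports early and late labeling, although the 24-hour blank remains.

4. Gate on reduced chlorophyll fluorescence, then inspect brightfield images for a thick envelope. Late positives include cells of fully mature appearance, which you would lose by calling them all proheterocysts.

5. Run a ribosomal RNA probe tube and a no-probe tube for each collection. These test access and background. Ribosomal signal in vegetative cells alone makes that collection uninformative about heterocyst expression.

6. Verify apparent losses by RT-qPCR, which does not depend on probe entry. Book the cytometer for the full series, and compare mature cells at a late time when both strains admit probe.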